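Seeing normal protein import into a yeast mutant's peroxisomes, you might call the mutated motif dispensable. Yet the import carrier, Pex7, is so plentiful that delivery survives faulty transport. Reducing the carrier can expose a severe defect.

Likewise, in prostate cancer cells under androgen receptor blockade, receptor knockdown delays the formation of RNA-protein stress granules, but intense stress masks this, probably by overriding the receptor's support. Both tests are too generous to register partial failure.

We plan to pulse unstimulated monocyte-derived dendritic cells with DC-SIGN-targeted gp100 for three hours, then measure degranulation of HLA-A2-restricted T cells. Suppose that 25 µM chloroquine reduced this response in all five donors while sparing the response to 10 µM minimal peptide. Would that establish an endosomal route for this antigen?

Here too, a control has room to spare, so losses needn't show. Excess peptide, like intense stress, probably keeps the response maximal. Limited evidence indicates that chloroquine can meanwhile lower surface HLA-A2, which could masquerade as blocked processing. The route would remain open.

1. Measure HLA-A2 directly after identical drug and vehicle exposures. If it declines, claim only chloroquine sensitivity.
2. Retest with peptide diluted to match the antigen response.
3. Use epoxomicin, MG132 and a cathepsin S inhibitor, confirming preserved HLA-A2 and viability.
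4. Determine the route both with and without simultaneous LPS (100 ng/ml), because TLR4 signalling can bring in proteasome dependence.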